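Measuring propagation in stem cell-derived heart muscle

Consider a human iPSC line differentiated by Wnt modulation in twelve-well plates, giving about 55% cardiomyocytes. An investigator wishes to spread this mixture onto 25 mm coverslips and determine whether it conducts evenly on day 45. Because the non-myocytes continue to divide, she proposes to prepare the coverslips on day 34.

Two ages govern this experiment: the age at dissociation and the age at measurement. Near day 20, unpurified cardiomyocytes can lose much of their capacity to form a continuous electrical sheet again, so her schedule invites slow, fragmented waves. She should replate within days 12-18 and let the cells mature on the coverslips for no fewer than 10 days. Seeding on day 16 and waiting 29 days meets both conditions. Because the threshold is approximate and little tested, a new line warrants comparing seeding on days 14, 18 and 24, all measured on day 45.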